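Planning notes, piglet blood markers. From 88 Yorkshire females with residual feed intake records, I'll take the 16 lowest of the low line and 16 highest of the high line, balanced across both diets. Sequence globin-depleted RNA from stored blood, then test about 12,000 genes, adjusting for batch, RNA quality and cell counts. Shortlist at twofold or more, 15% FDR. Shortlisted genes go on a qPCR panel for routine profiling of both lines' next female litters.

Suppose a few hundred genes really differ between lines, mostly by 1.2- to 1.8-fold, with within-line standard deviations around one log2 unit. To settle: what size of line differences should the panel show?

Let's follow a transcript. Its piglet is restrained and bled, and it waits in a tube before freezing. Until stabilised, it can be induced or degraded, but that only mimics a line difference if handling differs by line. With shared handling and our adjustments, that should be minor.

Now it gets counted. With 16 pigs per line and a standard deviation of one, our standard error is about 0.35 log2 units. Its true difference is only 0.26 to 0.85, yet we demand at least 1. A 1.5-fold transcript gets through only when sampling luck flatters it. Across 12,000 genes, the FDR cutoff probably raises the bar further, to roughly 2.5-fold. Choosing extreme animals could add inflation for genes tracking feed efficiency within lines.

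In the next litters, that transcript has the same biology, but its luck doesn't carry over.

So we should expect a short, possibly empty, list whose real members show roughly 1.4- to 1.8-fold by qPCR, despite discovery estimates around 2.5- to 3-fold. False hits will show almost nothing. Before routine profiling, we should validate in unselected piglets, planning for 1.5-fold, which takes roughly 45 to 50 per line for 80% power at an unadjusted 5% level.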